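When fluorescent beacons and a second method give matching RNA counts, it is easy to conclude that the beacons are inert. Yet beacons can raise their target's abundance in living cells, probably by stabilising it, and both methods then count the enlarged pool. Only probe-free material reveals what a probe has changed.

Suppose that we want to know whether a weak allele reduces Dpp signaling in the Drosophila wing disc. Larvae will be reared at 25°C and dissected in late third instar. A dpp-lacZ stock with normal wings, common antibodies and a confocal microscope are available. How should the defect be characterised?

One option puts a probe inside developing tissue, where it could alter the state being described. Like the beacon, the reporter would act before measurement, so confirming it with an antibody in the same discs proves little. Nor can its safety be judged from healthy tissue alone. We might blame the allele for a combined defect.

In eye discs, dpp-lacZ can spare controls yet convert a partial knockdown's stalled furrow into an absent one. In wings, such enhancement is only a suspicion. To settle it, rear control and mutant siblings with and without the reporter, and compare disc size and adult veins. Define the phenotype and stain phospho-Mad in reporter-free animals. Accept the reporter only if mutant severity is unchanged and has room to worsen.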